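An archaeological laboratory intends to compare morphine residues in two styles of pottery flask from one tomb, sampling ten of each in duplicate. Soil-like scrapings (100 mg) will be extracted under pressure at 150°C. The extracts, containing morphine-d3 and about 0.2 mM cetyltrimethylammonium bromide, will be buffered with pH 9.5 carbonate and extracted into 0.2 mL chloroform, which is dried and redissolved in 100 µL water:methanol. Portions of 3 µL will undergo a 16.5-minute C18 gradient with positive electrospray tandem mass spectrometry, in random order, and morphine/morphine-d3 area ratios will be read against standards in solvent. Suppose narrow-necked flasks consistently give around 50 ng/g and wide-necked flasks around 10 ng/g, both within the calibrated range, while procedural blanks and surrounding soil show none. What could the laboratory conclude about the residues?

The laboratory could conclude that both styles contain morphine residues, and that scrapings from the narrow-necked flasks hold about five times as much per gram. The negative blanks and soil support an origin in the vessels' contents, consistent with an opium poppy preparation.

Solvent standards raise the question of whether soil components or carried-over surfactant could distort the figures by altering ionisation. However, morphine-d3 accompanies morphine through the chloroform extraction and elutes at almost the same time, so losses and suppression affect both nearly equally and cancel in the ratio. Cetyltrimethylammonium is also retained far longer on C18 than polar morphine, and it is present in both groups, while random injection order prevents any build-up from favouring one style. To create this difference, the matrix would have to affect morphine and its labelled form unequally by severalfold, in just one style, which is implausible.

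The values of roughly 50 and 10 ng/g therefore stand as measurements of the extractable morphine surviving in the two sets of flasks.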